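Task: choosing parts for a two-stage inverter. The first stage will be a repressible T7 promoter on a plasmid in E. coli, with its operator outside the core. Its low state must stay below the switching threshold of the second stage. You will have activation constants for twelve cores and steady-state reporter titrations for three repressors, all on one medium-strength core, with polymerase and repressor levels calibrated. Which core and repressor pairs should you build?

Likely fault: the first stage never gets low enough, although the model says it will. Competitive binding sends every promoter to the same background. Repressed T7 promoters instead settle at a floor that depends on the operator and grows with drive, so a strong core can hold the second stage switched.

Remedy: calculate drive as x = T/K_A, the polymerase level divided by the core's activation constant, and fit output G against repressor level R:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Keep background β, amplitude α and exponent m common to all constructs. Give each repressor and operator arrangement its own K_R, n and δ. Measure each assembled promoter without polymerase, and confirm that repressor is still increasing along the plateau.

Compare each candidate's lowest output, β + δx, with the threshold. Errors are usually within 1.5-fold over a whole curve, but that figure does not describe the floor alone, so measure a very different core and compare on a log scale. If its floor matches, build the pairs predicted to stay below threshold. Otherwise, measure each candidate before choosing.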